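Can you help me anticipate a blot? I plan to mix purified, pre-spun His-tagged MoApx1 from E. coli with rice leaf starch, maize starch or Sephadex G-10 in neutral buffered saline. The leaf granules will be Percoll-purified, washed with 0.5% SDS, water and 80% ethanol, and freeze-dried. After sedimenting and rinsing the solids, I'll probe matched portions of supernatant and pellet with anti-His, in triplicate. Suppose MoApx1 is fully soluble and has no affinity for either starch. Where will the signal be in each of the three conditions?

In a sedimentation assay, a soluble protein reaches the pellet only by binding the solid or riding along in trapped liquid. Pre-spinning removes aggregates, and rinsing removes most of that liquid. Sephadex G-10 is a cross-linked dextran with pores far too small to admit a protein, so it reports nonspecific carryover.

Could the His tag pull the fusion down by itself? Polyhistidine binds immobilized metal ions such as nickel, and washed starch is essentially neutral glucan with no comparable sites. The tag is also mostly uncharged at neutral pH, saline screens weak attraction to the sparse phosphate on leaf starch, and the SDS and ethanol washes strip surface proteins and lipids. There is no good reason to expect appreciable tag binding.

The signal will be in the supernatant in all three conditions. Rice leaf starch, maize starch and Sephadex G-10 should each leave a strong supernatant band at the fusion's size, close to the input amount, with pellet lanes that are blank or show only a faint trace across the triplicates.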